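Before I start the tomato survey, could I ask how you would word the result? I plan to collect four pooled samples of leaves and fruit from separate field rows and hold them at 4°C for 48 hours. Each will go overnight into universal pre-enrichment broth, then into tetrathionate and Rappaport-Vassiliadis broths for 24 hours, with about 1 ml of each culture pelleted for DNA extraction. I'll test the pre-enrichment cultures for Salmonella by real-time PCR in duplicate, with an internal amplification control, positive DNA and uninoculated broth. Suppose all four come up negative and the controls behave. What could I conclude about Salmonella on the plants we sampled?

The meaning of a negative depends on which steps the controls share with the samples. Positive DNA shows that the PCR works, the internal control argues against inhibition, and uninoculated broth checks for contamination. None has to grow. Salmonella from a plant must recover from drying, sunlight and two days of cold, then multiply among the resident bacteria. Refrigeration alone probably costs little, since Salmonella generally survives it, but any added lag favours competitors.

That competition could be large enough to matter. PCR typically needs roughly 1,000 to 10,000 cells per ml of culture. Universal pre-enrichment broth is nonselective, and a minority population tends to stop growing when the majority reaches about a billion per ml. If Salmonella starts at one per million competitors and keeps pace, it ends near 1,000 per ml, which is already borderline. A few extra hours of lag, or antagonism from plant bacteria such as Paenibacillus, could leave it undetectable while every control behaves. Heavy contamination would probably be found, but a few stressed cells could well be missed. The selective broths are designed to rescue such a minority, yet the planned PCR does not test them.

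Sampling sets a separate limit. Even with perfect detection, four negatives out of four give a one-sided 95% upper bound of about 53% for the proportion of comparable pools that are positive.

Suitable wording would be: "Salmonella DNA was not detected by real-time PCR in overnight pre-enrichment cultures of four pooled leaf and fruit samples. Recovery from this material was not determined, so low-level contamination cannot be excluded." The plants may well be free of Salmonella, but this would not establish it. For a stronger conclusion, the tetrathionate and Rappaport-Vassiliadis cultures should also be tested and plated, and parallel portions spiked with roughly 1 to 10 cells of a distinguishable control strain before the cold hold.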